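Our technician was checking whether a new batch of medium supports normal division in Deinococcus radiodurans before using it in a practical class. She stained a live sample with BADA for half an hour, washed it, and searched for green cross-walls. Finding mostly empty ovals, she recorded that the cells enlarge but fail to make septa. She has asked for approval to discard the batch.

These images cannot condemn the medium, because healthy cells look the same. With this pulse, D. radiodurans acquires a green exterior while its actively growing septa stay essentially invisible. Stain cultures from both old and new batches again, adding 15 µM Nile Red for the final 15 minutes, and count septa in the red channel. To check wall expansion too, let washed cells double and compare matching stages. The retained green label distinguishes old exterior from unlabeled, septum-derived wall, so the change in each length shows where growth occurred.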